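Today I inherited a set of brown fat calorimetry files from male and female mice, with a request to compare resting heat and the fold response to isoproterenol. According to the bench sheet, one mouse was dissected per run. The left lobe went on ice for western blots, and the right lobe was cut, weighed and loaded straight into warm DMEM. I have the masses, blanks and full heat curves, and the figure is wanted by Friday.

The only lobe that touched ice went to the blots. Had the calorimetry pieces waited there, even in preservation buffer, I would suspect a baseline roughly halved despite rewarming, with stimulated output intact and the fold response inflated. Any wait, up to six hours, would have called for nutrient-containing DMEM at 37 °C.

These pieces were loaded fresh, so I can proceed normally. I will subtract blanks, calculate heat per gram over one window before the curves flatten, divide stimulated by resting output, and compare the sexes.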